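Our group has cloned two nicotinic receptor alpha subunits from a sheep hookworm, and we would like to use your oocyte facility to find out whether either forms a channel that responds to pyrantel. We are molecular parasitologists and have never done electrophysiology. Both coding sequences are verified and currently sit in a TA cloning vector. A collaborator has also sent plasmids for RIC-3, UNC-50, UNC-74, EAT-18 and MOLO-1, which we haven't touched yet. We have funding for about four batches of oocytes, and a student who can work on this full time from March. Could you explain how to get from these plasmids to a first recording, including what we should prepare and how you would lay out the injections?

Start by subcloning both subunits, and any accessories lacking an oocyte vector, into pTB207 or pGEMHE with a Kozak sequence. Sequence, linearise, transcribe capped cRNA, check it on a gel and freeze 1 µg/µL aliquots at -80 °C. Allow six weeks.

Inject 20 oocytes per group: each alpha with RIC-3 only, both together with the standard trio (RIC-3, UNC-50 and UNC-74), the trio only, and a known pyrantel-sensitive receptor. Avoid pooling all five accessories, since extra helpers can sometimes shrink or abolish a current. Use 50 nL containing about 15 ng per subunit and 3 ng per accessory. After three to five days, record at -60 mV, applying 100 µM acetylcholine, then 100 µM pyrantel after washout. Have your student practise on spare oocytes first.

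Use batch two to repeat and the rest for concentration curves. If both alphas stay silent, add partners such as UNC-29 and UNC-63 with the trio, since many pyrantel receptors are heteromeric. Failing that, add other helpers to RIC-3 one at a time, ideally NRA-2 before EAT-18 or MOLO-1, and keep a combination only if it beats the best single addition.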